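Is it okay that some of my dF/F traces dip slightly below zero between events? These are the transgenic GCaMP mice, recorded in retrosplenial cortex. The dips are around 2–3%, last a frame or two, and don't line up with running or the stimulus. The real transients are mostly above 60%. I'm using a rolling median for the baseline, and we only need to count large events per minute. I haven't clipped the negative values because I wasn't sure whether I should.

Yes, that's normal, and you should leave the negative values in. Your baseline is an estimate of typical fluorescence, so noise will scatter the trace on both sides of it. With a rolling median, about half of all frames fall below the baseline by construction. Dips of 2–3% that last a frame or two and have no link to running or the stimulus are just what measurement noise looks like, and your transients are at least twenty times larger.

Clipping wouldn't change the number of large events, but it would bias the mean upwards and make the noise look smaller, which matters if you use it to set a threshold.

For counting, I'd do the following:

- Set a threshold comfortably between the noise and your events. Around 20–30% dF/F is a reasonable start, provided it's at least four or five noise standard deviations in your noisier cells.
- Require the signal to stay above threshold for roughly 100–200 ms, and at least two frames, so isolated noisy frames don't count. Use the shorter end for a fast indicator.
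- Let the trace fall below about half the threshold before counting another event, so a noisy decay isn't counted twice.
- Keep the median window much longer than a transient. About 30–60 seconds usually works well.

The negative values also give you a handy check. Flip the traces and run the same detector, and the number of events it finds is a rough estimate of your false positives from noise. With your numbers, it should be essentially zero.

The median only becomes a poor baseline when a cell is active for a large part of the window, which shows up as long troughs around bursts. If you ever see that, switch to a rolling 10th to 20th percentile for all cells. The brief dips you describe don't call for any change, so go ahead and count.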